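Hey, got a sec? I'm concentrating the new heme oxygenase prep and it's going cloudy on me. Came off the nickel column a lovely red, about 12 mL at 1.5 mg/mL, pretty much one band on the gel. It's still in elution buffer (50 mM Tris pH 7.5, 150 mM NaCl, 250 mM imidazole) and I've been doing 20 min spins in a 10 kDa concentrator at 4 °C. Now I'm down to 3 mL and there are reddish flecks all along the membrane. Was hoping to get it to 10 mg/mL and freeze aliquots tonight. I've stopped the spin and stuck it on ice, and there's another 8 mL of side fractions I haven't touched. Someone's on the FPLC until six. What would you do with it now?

I'd get the imidazole out now with a gravity desalting column, without waiting for the FPLC. You're at 6 mg/mL at most, but long spins make it much more concentrated at the membrane, and that, in elution buffer, is the likeliest reason it's crashing out.

Gently pipette off the liquid, leaving the flecks, and spin it for 10 minutes at top speed in a cold microfuge. Keep the supernatant and do a quick Bradford, since heme and imidazole can skew A280. You started with about 18 mg, and if it's still good and red, you've probably kept plenty. Don't bother trying to redissolve the pellet.

Desalt into cold 50 mM Tris pH 7.5, 300 mM NaCl and 10% glycerol, as the extra salt and glycerol often help solubility. A PD-10 takes 2.5 mL, so use two or do two runs. If there aren't any, leave it on ice and use a desalting column on the FPLC at six, or dialyze overnight against a liter and freeze tomorrow.

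Then use a fresh concentrator with 5 minute spins, mixing gently between them. Set some aside at 3 to 4 mg/mL and push only a small portion toward 10. If that clouds again, spin it clear, measure what stays dissolved and keep the rest comfortably below that. A few mg/mL is plenty for most assays, and if you need 10 for crystallography, screen pH and salt on small samples another day.

Keep the side fractions separate on ice as your backup. If they look clean on a gel, dialyze them into the new buffer overnight before they go near a concentrator.

Flash-freeze tonight's material in 50 µL aliquots in liquid nitrogen. Take a spectrum first, then thaw one aliquot, spin it and compare. An unchanged Soret peak and Soret/A280 ratio tell you it has stayed soluble and kept its heme.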